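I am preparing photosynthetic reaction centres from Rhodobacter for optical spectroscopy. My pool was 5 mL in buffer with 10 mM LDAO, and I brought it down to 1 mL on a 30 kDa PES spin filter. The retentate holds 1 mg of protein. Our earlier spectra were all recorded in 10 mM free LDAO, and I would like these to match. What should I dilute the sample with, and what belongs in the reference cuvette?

Plan on diluting with detergent-free buffer, because you probably have around 40 mM free LDAO.

LDAO micelles weigh roughly 20 kDa, so you might expect them to pass a 30 kDa filter. That comparison is unreliable. On this type of filter, very dilute LDAO passes freely, whereas at 10 mM most of it is held back. Both the device and the starting concentration have to match any retention figure you borrow.

Begin with a concentration factor, cf, of about three quarters, on a scale where zero means no enrichment and one means nothing escapes. Your fold concentration, n, is five, so:

free LDAO = initial × [1 + cf × (n − 1)] = 10 × [1 + 0.75 × 4] = 40 mM.

Next, convert that to an amount. Your 1 mL contains about 40 µmol. Protein-bound detergent is additional, usually less than two grams per gram, which means under about 9 µmol here. Count it when interpreting a total LDAO assay, but leave it out of your free detergent target.

Before diluting, test the estimate, as these factors are thinly supported and vary between laboratories. Take 5 mL of your buffer down to 1 mL in an identical filter at the same speed and temperature. Measure LDAO in the feed, retentate and filtrate, for example by proton NMR against 1 mM DSS, comparing integrals per proton and allowing for dilution. Check that the amounts add up, then calculate your own cf as (final − initial) / [(n − 1) × initial]. Lipids carried over with the protein may raise retention, so assay the sample too if it is lipid-rich.

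Finally, divide the free amount by your target to get the final volume. If 40 µmol holds, add 3 mL of detergent-free buffer to reach 4 mL. Use 10 mM LDAO buffer for any further dilution and for the reference cuvette.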